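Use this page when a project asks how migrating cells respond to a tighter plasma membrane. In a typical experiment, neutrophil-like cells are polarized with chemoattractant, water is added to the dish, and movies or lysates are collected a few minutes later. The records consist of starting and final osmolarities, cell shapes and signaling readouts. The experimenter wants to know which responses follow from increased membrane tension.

Such data arise as water enters cells and the cells compensate, so dilution alone does not establish tension. Stimulated HL-60 cells can retain tether force and polarity at 140 mOsm, yet gain tension and depolarize at 70. The evidence is slim and other labs' findings vary, so locate your own threshold.

1. Test several osmolarities, because the response is not proportional. Add V(C₀/C − 1) of water for volume V, initial osmolarity C₀ and target C, with chemoattractant held constant.
2. Look for persistent fronts, which suggest continued buffering.
3. Measure each cell by AFM before and five minutes after dilution, so that it serves as its own control. Apply a concanavalin A-coated tip at 100 pN for 5–10 seconds, retract 10 µm, hold, and record the breakage step F.
4. Exclude multistep traces and tethers older than 15 seconds, to avoid multiple or actin-filled tethers.
5. Compute apparent tension as F²/(8π²B), with bending rigidity B ≈ 2.7 × 10⁻¹⁹ J.
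6. Adopt the mildest reliably effective dose, and confirm downstream effects by substrate stretch, because dilution disturbs more than tension.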